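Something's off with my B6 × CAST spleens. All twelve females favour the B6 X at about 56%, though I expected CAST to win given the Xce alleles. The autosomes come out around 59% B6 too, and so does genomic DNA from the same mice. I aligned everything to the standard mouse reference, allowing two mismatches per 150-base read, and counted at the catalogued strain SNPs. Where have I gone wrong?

Your alignment is favouring B6. The reference is B6, so CAST reads spend their two allowed mismatches on real strain differences and get discarded more often. The genomic DNA gives it away, since an F1 should be 50:50.

Use SNPsplit to build a genome with the CAST SNPs masked as N, making sure the SNP list matches your assembly. Realign with STAR, allowing mismatches up to about 4 to 6% of read length. SNPsplit needs end-to-end alignment and MD tags. Keep unique alignments, and check that autosomal RNA and similarly remapped DNA return to about 50%. If bias persists, drop SNPs near indels or unbalanced in the DNA, or align to both parental genomes.

Correcting your present figure by the 59% baseline gives roughly 53% CAST, so the direction already flips, although that is short of the 65 to 75% typical for this cross. The correction is crude because bias varies with SNP density, so judge the size after realigning.

For the final ratio, take the median across well-covered X genes, excluding escapees and the pseudoautosomal region, as pooled counts let a few genes dominate. Keep Xist separate as a check: it comes from the inactive X, so it should favour B6 when the rest favour CAST.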